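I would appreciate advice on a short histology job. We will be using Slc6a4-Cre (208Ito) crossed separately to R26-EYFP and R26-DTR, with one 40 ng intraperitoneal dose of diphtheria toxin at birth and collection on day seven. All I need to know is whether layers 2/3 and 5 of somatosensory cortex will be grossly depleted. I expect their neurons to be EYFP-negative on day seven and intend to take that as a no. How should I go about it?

Your intended reading is right for those layers, and the day-seven map will do.

An endpoint map goes wrong when a population is labeled at dosing and loses its label before collection. In these crosses that happens in layer 6, which glows faintly at birth, looks negative a week later, and ends up with about half its normal number of Tbr1-positive neurons after toxin. You are asking only about layers 2/3 and 5. With exactly your driver, alleles, dose and ages, those layers show no detectable loss, so you can follow the ordinary routine.

1. Genotype the pups and dose the receptor cross at birth as planned. Inject the Cre-negative littermates too, so that your comparison tissue has had the same treatment.

2. Fix the brains on day seven and cut coronal sections through somatosensory cortex. Keep section thickness and position consistent between animals.

3. Add a nuclear counterstain and use it to draw the layer boundaries. Take care over the lower edge of layer 5, so that you do not include layer 6 in your assessment.

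4. Image the reporter sections with constant settings. The somatosensory thalamus serves as a positive control for detection, and a Cre-negative section shows the background.

5. Look for labeled cell bodies in layers 2/3 and 5. Thalamic axons run through the cortex, so fluorescent fibers should not be scored as labeled cortical neurons.

6. Photograph matching counterstained fields from ablated and control pups for your record, and name the two layer groups explicitly in the legend so that nobody reads it as a statement about the entire cortex.

This question does not call for a newborn reporter series, daily staining for cell death or electroporation. Go ahead with the single collection day, and take the negative map to mean that layers 2/3 and 5 are not grossly depleted.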